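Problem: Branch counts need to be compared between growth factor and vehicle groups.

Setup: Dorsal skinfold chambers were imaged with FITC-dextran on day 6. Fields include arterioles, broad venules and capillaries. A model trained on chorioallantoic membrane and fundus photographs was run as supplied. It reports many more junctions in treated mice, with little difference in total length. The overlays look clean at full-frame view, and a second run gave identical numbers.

Action: Magnify the overlay on the broadest venules in each group before accepting the difference. Loops, parallel tracks or rungs within one lumen are false, as are extra markers on a single fork.

Likely cause: The model can read a thick vessel as many thin ones. This adds little length but can inflate counts as much as roughly tenfold, so dilation can imitate sprouting. Identical reruns show only that the software is deterministic.

Confirmation: Fix a rule for including capillaries. Ask one person who has not seen the overlays to mark forks in thick-vessel and fine-vessel regions from both groups. Keep separate tallies of within-vessel junctions, duplicates, traced artifacts and missed branches. Compute automated/manual for each region, then plot manual minus automated against the pair's mean. A downward slope rules out subtracting a constant. Repeat for length.

Remedy: If false junctions are frequent or unequal between groups, count by hand, retrain, or report validated length. Filtering markers is untested and needs checking on fresh images. Evidence for the tenfold figure is slight, so never divide by it.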